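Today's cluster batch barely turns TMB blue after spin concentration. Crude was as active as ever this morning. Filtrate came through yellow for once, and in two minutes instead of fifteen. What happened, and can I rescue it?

The membrane almost certainly split or lost its seal, and your clusters are in the yellow filtrate, so keep it. Picking up a much higher cutoff by mistake would look the same. Either way, the chances of rescue are good.

1. Check the cutoff on the used unit, and save the retentate too.
2. Test equal volumes of filtrate and any remaining crude with TMB and peroxide, alongside a blank. Similar activity, allowing for dilution, confirms that the clusters simply passed through.
3. Rinse a new unit of your usual cutoff, typically 3 or 10 kDa, and spin water through it. Reject it if it drains unusually fast.
4. Load a small portion of filtrate and spin within the rated force, checking that the centrifuge is set in g rather than rpm. If the color stays above the membrane, process the rest.
5. Wash as usual, make up to your normal volume and compare activity with a good batch.

If the new unit also passes yellow, try another lot or dialyze at 3.5 kDa or below. If the filtrate has already gone into the waste, work up any remaining crude or remake the batch with the same recipe. Keep pipette tips clear of the membrane, as one scratch can cause this.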